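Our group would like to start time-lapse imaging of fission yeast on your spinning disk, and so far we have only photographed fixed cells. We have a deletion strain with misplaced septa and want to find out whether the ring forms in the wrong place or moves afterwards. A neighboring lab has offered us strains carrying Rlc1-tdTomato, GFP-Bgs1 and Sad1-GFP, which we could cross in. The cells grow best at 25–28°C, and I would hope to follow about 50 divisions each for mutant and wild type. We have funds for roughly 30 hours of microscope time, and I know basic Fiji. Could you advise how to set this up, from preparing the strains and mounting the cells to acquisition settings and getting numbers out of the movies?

I would use Rlc1-tdTomato with Sad1-GFP, which gives you ring position and a mitotic clock, with spindle pole separation as time zero. Leave GFP-Bgs1 out, because it partly suppresses ring sliding in pxl1Δ and could hide the movement you are looking for in your mutant, even if the tagged wild type looks normal. Allow two to three weeks for crosses, confirm the deletion by PCR, and keep two mutant isolates plus wild-type siblings. Before booking, check with Calcofluor that the tagged mutant misplaces septa as often as its parent.

Grow cells at 25°C to OD600 0.2–0.5 in YES, or supplemented EMM if background is troublesome. Spin gently, place 1 µl on a 2% agarose pad made with the same medium, and seal under a No. 1.5 coverslip with VALAP. Let it settle for 15 minutes. Lectin-coated glass-bottom dishes are better for movies beyond about three hours.

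Start with a 60x or 100x oil objective, 11–13 planes at 0.5 µm spacing, and 100 ms exposures at low 488 and 561 nm power. Capture both channels and one brightfield plane every two minutes for two to three hours, at five or six positions, using hardware autofocus and a steady 25°C. If wild-type divisions slow as the movie proceeds, reduce the light.

Spend four hours on a pilot, then 18 on three independent days with both strains, leaving eight spare. Fields of 20–30 cells should comfortably yield your 50 complete divisions each.

In Fiji, make maximum projections, correct drift, and draw a wide line from tip to tip for a kymograph. Measure ring offset from the cell midpoint, as a percentage of length, at ring formation and at constriction onset. A ring born off center indicates a placement defect, while a sloping trace indicates sliding. Record the spindle pole position just before separation too, since a displaced nucleus would explain a displaced ring. Include every complete division, score blind, and plot individual cells with each day's mean.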